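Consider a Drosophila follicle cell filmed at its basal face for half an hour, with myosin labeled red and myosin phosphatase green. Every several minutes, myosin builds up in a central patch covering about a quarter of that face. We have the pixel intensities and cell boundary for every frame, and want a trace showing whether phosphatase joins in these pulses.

Phosphatase redistributes toward myosin with its basal total nearly conserved. If a patch of area fraction p gains ΔI, evenly depleted surroundings lose ΔI × p/(1 − p). An enclosing mask of fraction f therefore records

[pΔI − (f − p)ΔI × p/(1 − p)]/f = ΔI × p(1 − f)/[f(1 − p)].

Here, masking three quarters of the cell preserves one ninth of the amplitude, and masking everything preserves none. So measure a small square inside the time-averaged myosin patch and compare it with the whole-cell mean. Local pulsing with a flat total indicates redistribution.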